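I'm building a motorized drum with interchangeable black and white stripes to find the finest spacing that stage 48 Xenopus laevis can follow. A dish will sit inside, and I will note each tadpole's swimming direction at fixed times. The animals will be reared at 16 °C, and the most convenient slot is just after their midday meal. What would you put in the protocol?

Settle feeding before you vary the stripes. People running the related test with rotating triangles on a monitor find, informally, that satiated tadpoles of this stage often swim too little to show a direction. In your drum, that could look like stripes too fine to see.

Start by withholding food for 24 hours. This works with the triangles at your stage and temperature, but its value with a drum is unproven, so check it using broad stripes. Divide one clutch into fasted and just-fed animals, and run several dishes of each in clean medium at the same time of day. Record how many swim and, separately, how many of those travel with the drum.

For the spacing series, run both directions and average them. Include blind animals to show how often a tadpole goes the right way without seeing, and never set the limit from motionless animals.

If the fasted animals stay healthy and more of them can be scored, use the fast at every spacing. Otherwise, keep the meal for all groups.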